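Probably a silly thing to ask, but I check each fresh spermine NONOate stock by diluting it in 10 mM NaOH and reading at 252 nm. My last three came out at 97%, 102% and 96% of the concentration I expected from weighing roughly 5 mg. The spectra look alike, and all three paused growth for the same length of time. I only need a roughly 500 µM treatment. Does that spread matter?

No, that spread doesn't matter. Your stocks would give 480 to 510 µM for a nominal 500 µM treatment, and an error of just 0.1 mg in 5 mg is already 2%, so ordinary weighing and pipetting explain the differences. The matching spectra and growth pauses also show that the stocks behave alike.

Carry on making them fresh in 10 mM NaOH, keep them on ice, and dose by the weighed concentration. The 252 nm reading is still a handy check on the powder as it ages, but I'd only investigate if a stock were more than about 10% off.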